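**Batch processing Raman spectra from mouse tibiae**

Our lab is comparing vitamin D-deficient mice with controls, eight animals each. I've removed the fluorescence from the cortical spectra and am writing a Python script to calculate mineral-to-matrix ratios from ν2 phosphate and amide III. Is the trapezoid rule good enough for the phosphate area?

**Top answer:** The trapezoid rule will also collect a matrix shoulder near 393 cm⁻¹, which can mask part of the mineral deficit. Don't put a baseline point at 380–410 cm⁻¹ either, or you'll shave off phosphate.

Have your script subtract any residual line through roughly 374 and 500 cm⁻¹, then run a bounded fit over 375–500 cm⁻¹. Use five Gaussians with heights of at least zero. Give the organic one centre bounds of 388–397 cm⁻¹. Seed the phosphate ones at 420, 430, 450 and 460 cm⁻¹, with width ceilings that keep them off the shoulder. Solve the mean spectrum first, and loop through the rest with centres and widths tightly bounded around that solution.

Return `1.0645 * sum(height * fwhm)` for **the four phosphate peaks only**, where `fwhm` is full width at half maximum.

This hasn't been widely validated, so plot the residuals around the shoulder, vary the seeds and see whether the discarded area correlates with amide III. For spectra too noisy to fit, integrate 410–460 cm⁻¹ over that baseline and disclose the leftover organic contribution.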